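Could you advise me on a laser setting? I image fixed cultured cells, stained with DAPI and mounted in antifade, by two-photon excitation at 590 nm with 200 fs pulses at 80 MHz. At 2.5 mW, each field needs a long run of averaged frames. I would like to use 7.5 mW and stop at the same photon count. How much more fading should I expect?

A hasty estimate would assume cubic bleaching, predict 27-fold faster fading and reject a useful setting. Under your conditions, DAPI's bleaching exponent b lies above 1 but no higher than 2, while its signal exponent s is about 1.7. Tripling power therefore speeds fading 3–9 times, but you need up to 6.5 times fewer frames. Bleaching per finished image changes by 3^(b−s), or about 0.5–1.4 times. Plan on the upper end, and more if signal saturates. The evidence is thin, so compare fading rate divided by signal on fresh fields at both powers before switching.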